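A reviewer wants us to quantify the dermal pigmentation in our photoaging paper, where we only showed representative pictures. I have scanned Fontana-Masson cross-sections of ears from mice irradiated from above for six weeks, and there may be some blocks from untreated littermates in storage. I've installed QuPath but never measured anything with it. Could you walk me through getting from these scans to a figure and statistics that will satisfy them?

I'd measure melanin-positive area in the dermis and compare each surface of irradiated ears with the same surface in untreated littermates. Find those blocks first, and stain and scan them alongside fresh sections from the irradiated blocks, since silver staining varies between runs. If they're gone, compare upper and lower dermis within each ear, but describe the result only as asymmetry. Depending on strain and dose, the lower dermis may lose pigment as the upper gains it, so the difference can overstate the increase.

Create a QuPath project, add the scans under coded names, set the image type to brightfield and check the pixel size. With the brush tool, outline the dermis on each side of the cartilage along 2 to 3 mm of ear, at a consistent distance from the tip. Exclude epidermis, follicles, glands and folds, and assign the classes Upper and Lower. Draw a polyline along the cartilage to record length. Three spaced sections per mouse is usually enough.

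Open Classify, Pixel classification, Create thresholder. Choose about 0.5 µm per pixel, the red channel (where a pink counterstain is faint) and minimal smoothing, and classify pixels below the threshold as Melanin. Tune it on several pale and dark sections, save it, and apply it unchanged to all annotations using the Measure button. Save each image, then export annotation results through Measure, Export measurements.

Calculate both percent positive area and melanin area per millimetre of ear, since photoaged dermis can thicken and dilute the percentage. Average to one value per mouse per side, as the mouse is your n, and add the two per-millimetre values for a total. Use Welch's t test for irradiated versus untreated on each side and the total, or a paired t test for upper versus lower, and report each difference with its 95% confidence interval. Claim a net dermal gain only if the total rises. Opposite changes with a steady total indicate an altered distribution.

For the figure, show matched images with scale bars, a threshold overlay and a plot of upper, lower and total values with one dot per mouse. State the threshold and blinding in the methods, and call the measurement dermal melanin, since the stain doesn't distinguish melanocytes from melanophages.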